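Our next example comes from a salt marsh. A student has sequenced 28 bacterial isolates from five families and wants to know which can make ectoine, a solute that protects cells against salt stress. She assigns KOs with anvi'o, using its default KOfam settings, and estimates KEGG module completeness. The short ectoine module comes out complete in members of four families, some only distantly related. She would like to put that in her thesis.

Should she hesitate? Remember how a short module can turn up falsely across unrelated bacteria. Some KOfam profiles were built from so few sequences that they carry no bit score threshold. MicrobeAnnotator v2.05 accepts every match to such a profile, however feeble, and a single false KO can finish a short pathway. With that program's output, you would have to remove or rescore those KOs before calculating anything.

But look at what she ran. Anvi'o skips those profiles by default, so their matches never entered her lists, and she has nothing to remove. It also already reconsiders hits that fall somewhat below an existing threshold, accepting them only when a protein's qualifying hits agree on one KO.

She should therefore use the completeness table as it stands. She records the software version, settings and KEGG release, and reports that isolates from four families encode the pathway. That is a sensible finding in a salty habitat. As with any genome annotation, it describes genetic potential, and showing that the cells actually make ectoine would take a chemical measurement.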